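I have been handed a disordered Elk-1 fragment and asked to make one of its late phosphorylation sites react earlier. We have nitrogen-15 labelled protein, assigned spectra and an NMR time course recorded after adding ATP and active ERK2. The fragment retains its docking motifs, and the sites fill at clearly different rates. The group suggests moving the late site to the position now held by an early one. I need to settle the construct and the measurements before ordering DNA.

Before I order anything, is there a reason to doubt that moving the site will work?

There would be with JNK1. For sites about 13 to 43 residues downstream of its docking motif, distance has little effect. Order comes mainly from the flanking sequence and the acceptor, with serine faster than threonine. Position matters there chiefly because upstream sites are strongly suppressed. A nearby serine can make proximity look decisive, and a slow threonine moved into its place stays slow. For that enzyme I would match the flanks and exchange the acceptors.

But my kinase is ERK2 and my substrate is Elk-1. In this pair, sites compete and position relative to the docking motifs governs their rates. The suggestion uses the right variable, so I will go ahead.

1. I will exchange the late and early segments, keeping each acceptor with its proline and flanks and leaving the docking motifs where they are.

2. I will express the labelled variant and confirm the assignments of the moved peaks, using single alanine mutants where they are ambiguous. Those mutants cannot stand in for the intact protein's kinetics, because removing a competing site can speed up the others.

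3. I will run parent and variant with the same kinase batch, concentrations, buffer and temperature, collecting spectra until the curves level off.

4. I will convert peak intensities to occupancy and compare the times to half occupancy. Competition can distort a simple exponential, so I will inspect the curves before fitting one.

5. I will repeat the pair of reactions and accept the variant if the relocated site consistently fills earlier than it did in the parent.

Results on ordering rules are mixed between labs, so that side-by-side run is also my check that position controls this particular fragment. I can order the repositioned construct today.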